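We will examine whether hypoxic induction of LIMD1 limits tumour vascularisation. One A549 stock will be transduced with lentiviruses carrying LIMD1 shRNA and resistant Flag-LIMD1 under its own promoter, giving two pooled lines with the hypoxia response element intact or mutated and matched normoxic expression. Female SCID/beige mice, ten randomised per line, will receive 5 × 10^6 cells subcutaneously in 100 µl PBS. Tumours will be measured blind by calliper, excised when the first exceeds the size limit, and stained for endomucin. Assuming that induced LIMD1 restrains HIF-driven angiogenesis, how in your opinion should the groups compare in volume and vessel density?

The two lines should diverge only where oxygen is low, so the first question is whether these tumours will become hypoxic. Oxygen diffuses roughly 100 to 200 µm from a vessel, and five million subcutaneous cells form a much thicker, initially avascular mass. The response element should therefore be engaged early and remain active in poorly perfused regions.

Residual endogenous LIMD1 could blur the comparison because it remains inducible. However, it would have to supply most of the normal feedback to erase the difference, which is unlikely with an effective shRNA. Integration effects are also a small concern, since pooled lines from one stock average over many sites and normoxic expression is matched.

On the stated assumption, the intact line will raise LIMD1 in hypoxia, promoting HIF-α degradation and limiting VEGF output, while the mutant line will sustain stronger HIF signalling. Tumours with the mutated element should therefore have higher endomucin-positive vessel density and larger mean volume at the common endpoint, and will probably reach the size limit first. Vessel density is the more direct prediction, while the volume gap should develop as blood supply limits growth.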